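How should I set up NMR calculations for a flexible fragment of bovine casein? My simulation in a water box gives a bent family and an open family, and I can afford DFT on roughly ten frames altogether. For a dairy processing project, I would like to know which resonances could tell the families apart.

**Best answer:** What matters most is removing the waters before calculating shieldings. Keeping a hydration shell improves absolute amide proton shifts, but every frame freezes a different arrangement that the real sample averages out. With so few frames, that scatter can bury most differences between families. A continuum's steady offset largely subtracts away.

1. Pick a representative frame per family and its four nearest matches, within about 2 Å RMSD.
2. Relax each with PM7 inside a frozen first water shell to hold its shape, then delete the waters.
3. Run UCBShift-X, SPARTA+ and PPM first. They cover fewer nuclei but can separate conformations at least as well as DFT.
4. Compute GIAO shieldings in COSMO with ε = 78.4. Try ωB97X-D3/cc-pVDZ, although functional and basis matter little for separation. If size is a problem, calculate each residue in a capped fragment including all residues within 4 Å.
5. Convert with δ = σ(reference) − σ + δ(reference).
6. Calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is each family's standard deviation. Accept S above 3.29, meaning under 10% overlap for Gaussians of equal width.
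7. Score every nucleus, because atom type will not tell you which ones respond.

Expect three quarters or more to fail. Look at numerator and denominator separately to see why, and favor nuclei that several methods flag. Be wary of amides that swap a hydrogen bond to water for an internal one, since their error may not cancel. Measured shifts average over all conformations, so use them only to spot offsets.

Support for this approach is narrow and results vary between labs. Repeat a few residues with waters retained to see whether your scatter grows, remembering that cleaner separation does not prove greater accuracy.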